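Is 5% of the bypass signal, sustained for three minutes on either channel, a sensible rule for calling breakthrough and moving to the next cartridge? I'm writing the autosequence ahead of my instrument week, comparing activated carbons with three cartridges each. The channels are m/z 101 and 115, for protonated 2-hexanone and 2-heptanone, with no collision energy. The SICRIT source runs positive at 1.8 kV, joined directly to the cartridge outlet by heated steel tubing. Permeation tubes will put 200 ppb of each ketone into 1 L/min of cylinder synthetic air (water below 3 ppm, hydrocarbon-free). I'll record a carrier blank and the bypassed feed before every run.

A 5% threshold with a three-minute hold should reject spikes, and your blank and bypass cover background and drift between runs. Heated steel limits ketone carryover. Triggering on either channel will probably stop at 2-hexanone, the less strongly retained compound, which is fine if first breakthrough is what you want to compare.

The rule does assume that 5% of the signal means 5% of the concentration, so it matters how those ions are made. Plasma sources like SICRIT give clean protonated molecules in room air or humidified gas largely because water supplies the hydronium clusters that donate the proton. Room air holds around ten thousand ppm of water. You have under three, and the direct connection lets no room air in. In such dry air, NO+ and O2+ chemistry can compete, diverting ketones into adducts, radical cations and fragments outside your two channels. Setting the collision energy to zero cannot prevent that, since it happens in the source.

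You may still see m/z 101 and 115, but their response is likely to depend strongly on trace moisture. The bypass does not correct for this, because it skips the carbon, which can release stored water or take up what little the feed contains. Different carbons could therefore give different sensitivities, and an apparent difference in breakthrough time could partly reflect how each one dries. The carrier blank would look clean throughout.

I would tee in a small, constant flow of humidified clean air just before the source, downstream of where the cartridge and bypass lines join. That swamps the moisture differences while keeping the adsorption dry, and dilutes both paths equally. Then, once at the start of the week, dilute the feed to 10 ppb and confirm that it reads about 5% of the blank-subtracted bypass signal. If it does, keep your rule as written. If it is clearly detectable but off that value, use the measured ratio as the threshold, keeping the same three-minute hold.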